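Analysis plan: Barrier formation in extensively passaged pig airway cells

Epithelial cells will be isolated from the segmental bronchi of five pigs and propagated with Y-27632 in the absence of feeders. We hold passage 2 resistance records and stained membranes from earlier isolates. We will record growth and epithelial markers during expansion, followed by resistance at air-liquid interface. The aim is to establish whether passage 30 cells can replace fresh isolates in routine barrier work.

The conventional approach would be to expand in room-air incubators and accept lines with steady growth and normal p63, cytokeratin and E-cadherin. Those criteria would pass cells that almost always round up and detach within about two weeks of airlift. Because neither reduced oxygen nor inhibitor during differentiation reverses this, we will control oxygen from isolation.

1. **Expansion.** The main cultures will remain at 2% O₂, 5% CO₂ and balance nitrogen, humidified at 37 °C. They will grow on collagen I in 3:1 DMEM:F12 plus 10% serum, standard cFAD supplements and 10 µM Y-27632. Heterogeneous morphology up to passages 10 to 13 will not justify exclusion.
2. **Reference cultures.** Part of each isolate will be expanded at 21% O₂, since support for 2% is narrow and needs local confirmation. Both arms will be banked every five passages.
3. **Differentiation.** Inserts will receive 200,000 cells/cm² and two to four days to reach confluence, followed by basal feeding alone with differentiation medium. The primary condition will be ambient oxygen with continued Y-27632. Companion inserts will lack inhibitor and are expected to develop gaps.
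4. **Measurement.** For at least 21 days, we will record attachment and calculate resistance in Ω·cm² as (sample ohms − blank ohms) × membrane area in cm². Detachment or a return to baseline, typically evident by day 14, will count as failure. Failed inserts will stay in the analysis.
5. **Acceptance.** A line will qualify if its passage 30 inserts remain intact, sustain high resistance and stain for both cilia and mucins, assessed separately. Values above 1,000 Ω·cm² are attainable, although differentiation will probably be weaker than at passage 2. Neither initial confluence nor early-passage success will qualify a line.
6. **Reporting.** The pig will be the unit of replication, and expansion arms will be compared within each animal. This design cannot identify an optimal oxygen level or the passage at which failure begins.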